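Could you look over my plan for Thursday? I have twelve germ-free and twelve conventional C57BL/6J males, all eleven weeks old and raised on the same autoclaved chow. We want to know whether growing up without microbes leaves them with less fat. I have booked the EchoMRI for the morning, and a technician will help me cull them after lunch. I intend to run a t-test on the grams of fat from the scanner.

Comparing scanned grams is standard, but EchoMRI counts a variable share of the enlarged germ-free caecum as fat, from a little to roughly half the reading. That could hide the leanness you are looking for. Subtracting caecal weight from body weight leaves the reading wrong, and rescanning without the caecum can raise conventional readings.

Make dissected fat your primary outcome. Have your technician weigh each mouse, then remove and weigh its full caecum. Blind to group and caecal size, dissect the interscapular brown, inguinal and visceral depots along fixed boundaries, and compare each in grams.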